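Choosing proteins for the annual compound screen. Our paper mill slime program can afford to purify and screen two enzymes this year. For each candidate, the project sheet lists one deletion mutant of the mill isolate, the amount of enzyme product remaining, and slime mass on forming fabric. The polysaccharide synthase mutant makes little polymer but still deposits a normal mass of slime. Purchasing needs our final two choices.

Bulk product reflects the biggest producer, whereas a phenotype can depend on a minor paralog, as Acinetobacter baumannii biofilm depends on PPK1A rather than PPK1B.

1. Search for related synthases by protein similarity before ranking, because the sheet tests only one copy.
2. Measure polymer and slime for each deletion, combining deletions if none matters, to expose redundancy.
3. Screen the copy whose loss reduces slime, even if polymer stays normal, because that is the desired effect.
4. Check by complementation before purchasing, since published experience is mixed.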